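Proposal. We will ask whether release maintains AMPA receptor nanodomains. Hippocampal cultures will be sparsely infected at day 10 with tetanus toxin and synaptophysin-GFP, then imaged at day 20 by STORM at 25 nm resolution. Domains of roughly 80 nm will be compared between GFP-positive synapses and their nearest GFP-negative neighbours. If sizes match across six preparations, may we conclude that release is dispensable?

Review. Most readers will ask whether the domains can be resolved, but 25 nm is adequate for objects of that size.

My concern is that one yes-or-no observation settles each synapse's status. Real cases that miss such a criterion vanish without warning. In nanopore sequencing, Clair3 inexplicably labels some true bacterial variants heterozygous, and its strict haploid mode deletes them, which can understate the distance between isolates.

You could similarly understate the distance between your groups. Silenced terminals that fail the fluorescence criterion would be scored as active, so matching sizes might partly reflect comparing silence with silence.

Very little toxin is needed to cleave VAMP2, and many terminals can lose it while showing no GFP. Even a severe cutoff therefore cannot identify active neighbours, and your null would be inconclusive, though possibly correct. Please add sister cultures, infected on the same day and just as sparsely with a reporter-only virus. Compare GFP-positive synapses across the two arms, treating coverslips as replicates within each preparation.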